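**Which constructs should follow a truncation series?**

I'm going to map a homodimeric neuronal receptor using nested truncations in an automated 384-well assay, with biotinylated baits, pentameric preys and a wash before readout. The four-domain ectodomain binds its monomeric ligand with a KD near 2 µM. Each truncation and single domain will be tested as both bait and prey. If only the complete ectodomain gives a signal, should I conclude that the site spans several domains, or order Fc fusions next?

**Best answer**

Before doing either, immobilise your biotinylated fragments and test them by surface plasmon resonance (SPR). A domain cut from a homodimeric receptor can be blank in both orientations of a washed pentamer assay and still bind on a chip about as tightly as the whole ectodomain. If you follow up only the plate hits, you could throw away the right construct. How widely this applies across receptors is unknown, so measure yours as follows.

1. Equilibrate a streptavidin chip in HBS-EP at 37°C. Capture about 150 response units (RU) of biotinylated tag alone in the reference cell.
2. Capture the fragments and the complete ectodomain in separate cells, using more chips as needed. Match molar amounts with target capture = reference capture × construct mass / reference mass. With a 25 kDa tag, a 50 kDa construct needs about 300 RU.
3. Gel-filter the ligand immediately before use.
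4. Inject it at 20 µl/min over roughly 0.2 to 20 µM, which is 0.1 to 10 times your intact KD. Let each response level off.
5. Regenerate between cycles. Try a pulse of 2 M NaCl, and confirm that duplicate injections overlay.
6. Subtract the reference and fit the plateaus to R = Rmax × C / (KD + C). Here C is ligand concentration, Rmax is the response at saturation and KD is the dissociation constant.

Compare each fragment with the immobilised complete ectodomain. If that control also fails, repair the assay. If it alone binds, raise the fragment density and assess folding, and only then move to adjacent pairs or forced dimers such as Fc fusions.

If any fragments bind saturably with close to the intact affinity, assign the main site to the smallest of them, whatever its wells showed.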